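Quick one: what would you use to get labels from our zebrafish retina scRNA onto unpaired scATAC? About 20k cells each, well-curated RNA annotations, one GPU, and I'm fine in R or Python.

I'd use scGLUE. It's designed for unpaired data, models peaks directly through a graph linking them to genes, and handles 20k cells per modality comfortably on one GPU.

Start from raw counts, with about 2,000 variable genes and 100 principal components for RNA, and 100 LSI components for ATAC. Build the default guidance graph, which links peaks to overlapping gene bodies and 2 kb promoters, and train with the negative binomial model for both. Even with good annotations, leave cell type supervision (use_cell_type) off, since training GLUE's embedding to classify RNA labels tends to make the ATAC calls less accurate. Then run scglue.data.transfer_labels on the shared embedding, or a nearest neighbor classifier with 15 to 30 neighbors, leaving cells with split votes unassigned.

The main zebrafish trap is annotation. Use the same assembly and GTF for both datasets, check that chromosome names match, and count how many variable genes get coordinates, since mismatched symbols can cost you useful markers.

To check the result, cluster the ATAC on its own and look at accessibility near rho for rods, gnat2 for cones, vsx1 for bipolar cells, rlbp1a for Müller glia and rbpms2b for ganglion cells. Expect major classes to transfer well, while bipolar and amacrine subtypes may need a second round within each class.

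If you only need major classes, Seurat with Signac is simpler and needs no GPU. Compute gene activities, find CCA anchors, and transfer using LSI dimensions 2 to 30 as weights. It also makes a good second opinion. Seurat bridge integration or GLUE's paired mode becomes attractive if you later get good multiome data to bridge the two.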